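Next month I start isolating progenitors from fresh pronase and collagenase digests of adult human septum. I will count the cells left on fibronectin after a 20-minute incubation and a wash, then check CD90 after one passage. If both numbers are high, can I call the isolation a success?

Both numbers come out high without any progenitor enrichment: about half of fresh septal cells adhere, and CD90 rises during culture even in unselected cells. Nor do adherent cells detectably surpass unsorted ones in early proliferation, or in glycosaminoglycan content in alginate lacking chondrogenic supplements.

The picture isn't the same in every lab, so save the washed-off cells and some untouched digest. Culture both beside that donor's adherent cells, comparing growth, matrix and differentiation. Unless adherent cells win where it matters to you, skip selection in future.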